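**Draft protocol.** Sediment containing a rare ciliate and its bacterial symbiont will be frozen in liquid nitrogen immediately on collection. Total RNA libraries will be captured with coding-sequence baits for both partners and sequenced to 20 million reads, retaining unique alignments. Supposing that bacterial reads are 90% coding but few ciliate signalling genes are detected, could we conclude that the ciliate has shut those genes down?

**Comments.** Decay during transport is unlikely, given immediate freezing.

The inference, though, lets one target vouch for the enrichment of another. A control can come through clean while a dissimilar target remains buried in background. Here rRNA could consume the ciliate's reads, the unique-alignment filter would hide much of it, and undersampling would pass for repression.

Good bacterial capture doesn't show that a eukaryote can do without poly(A) selection. In nematodes, the countable share of mapped reads can be just 20-30% without it, lowest when scarce, versus roughly half with it. This is unexplained and inconsistent between labs, so treat it as a possibility in ciliates. Before claiming shutdown:

1. Pilot the sample with fewest ciliates, mapping all organisms together and keeping multimappers.
2. Measure the ciliate's coding and rRNA fractions.
3. If rRNA dominates, capture the ciliate from poly(A)-selected libraries, reserving total RNA for the bacterium.
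4. Subsample the final reads to confirm that gene detection levels off.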